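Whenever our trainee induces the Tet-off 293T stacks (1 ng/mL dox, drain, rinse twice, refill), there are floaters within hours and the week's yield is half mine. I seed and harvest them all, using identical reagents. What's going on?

Your trainee is most likely knocking cells loose during the rinses, and the simplest fix is for both of you to skip them. Floaters within hours are too early for toxicity from induction, and 293T cells detach very easily. At 1 ng/mL, medium changes alone dilute dox enough to induce. Drain gently, refill with warm dox-free medium, discard and refeed at 24 hours, and harvest from 48 hours.

If floaters persist, check three things.

1. Liquid may be hitting or sloshing across the cells. Fill slowly with the stack on its side, let the layers equalize, and lower it gently. Bare streaks or patches near the inlet are the giveaway.

2. The layers may be sitting drained for too long. Finish one stack at a time with everything ready beforehand. Drying tends to damage the edges that drain first.

3. The same bottles may be colder when the trainee uses them. Warm the medium to 37°C and take it out just before use.

Watch one induction without coaching, while you do a matched stack, and time each step. Save the drained medium and check it for cells to find where the loss starts. Practice with colored water in a spent stack makes sloshing and uneven filling easy to see.

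Confirm the change in your line by comparing the whole week's yield with your usual total, since unrinsed stacks may start more slowly. If the floaters disappear but yield stays low, check for incomplete draining, because a large leftover volume carries over dox and delays induction.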